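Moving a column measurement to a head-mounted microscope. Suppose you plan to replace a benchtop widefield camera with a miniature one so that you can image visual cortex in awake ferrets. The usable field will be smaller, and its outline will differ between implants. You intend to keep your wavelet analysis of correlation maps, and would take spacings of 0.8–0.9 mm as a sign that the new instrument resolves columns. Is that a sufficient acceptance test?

It is not, because a believable spacing can come from a featureless image. In widefield interneuron imaging of young, anesthetized ferrets, hand-drawn regions filled with a single value yield roughly 0.9 mm. Your instrument needs its own baseline.

Replace the data within each implant's outline with a constant correlation, and analyze it with exactly the same seeds and wavelets. If your software subtracts the mean and leaves nothing to fit, a smooth, nonperiodic falloff with matched noise is the first substitute to try. Test recorded against baseline wavelengths, paired by animal, and report both with a confidence interval for the gap.

Examine the recordings for repeating patches too. Keep the passband wide, around 0.05–3.2 mm, since tight filtering can itself produce periodicity.

If you suspect that the field is too small, crop clearly modular benchtop maps to the miniature outlines and refit. A spacing that survives shows that those outlines can reveal equally strong columns.

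Accept the new instrument's spacings only once its maps show patches and separate from their baseline.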